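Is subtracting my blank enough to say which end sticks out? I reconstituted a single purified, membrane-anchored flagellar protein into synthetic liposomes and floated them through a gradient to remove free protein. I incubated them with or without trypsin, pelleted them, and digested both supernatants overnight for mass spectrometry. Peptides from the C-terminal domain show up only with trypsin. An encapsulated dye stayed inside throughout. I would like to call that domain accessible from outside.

Go ahead and subtract the blank, then map the remaining peptides onto your protein. Detection only after trypsin becomes ambiguous with live flagellated bacteria, where treatment can change the release or recovery of soluble exported proteins such as FlgM. Your liposomes contain one purified, anchored protein, with no export machinery or soluble protein pool to supply that signal. The retained dye also shows that they stayed sealed. The ordinary reading holds: the C-terminal domain is accessible from outside in at least some of the molecules.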